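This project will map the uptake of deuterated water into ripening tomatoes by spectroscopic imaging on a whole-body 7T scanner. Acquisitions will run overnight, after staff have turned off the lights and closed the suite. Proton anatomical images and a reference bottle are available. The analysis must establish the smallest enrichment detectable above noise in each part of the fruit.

Detection limits will be referenced to noise recorded with the magnet room lighting breaker off. Facilities staff will locate it, possibly in the technical room, and approve its use. Unlit fittings can remain energised and interfere at 46 MHz, which a simple on/off comparison would miss.

We will repeat transmit-free recordings at fixed settings with lights on, switched off and isolated, dividing each standard deviation by the isolated value. This ratio multiplies the detection limit. Because the benefit is site-dependent, we will let it decide: all scans will use isolation unless ordinary switching proves equally quiet.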